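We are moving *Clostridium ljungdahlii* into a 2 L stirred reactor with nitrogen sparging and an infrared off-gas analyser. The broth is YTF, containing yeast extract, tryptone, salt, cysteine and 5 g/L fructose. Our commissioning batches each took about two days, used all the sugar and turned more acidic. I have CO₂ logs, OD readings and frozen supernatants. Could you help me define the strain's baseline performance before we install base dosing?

Run a batch with 5.6 mg/L iron(II) sulfate heptahydrate (20 µM) before fixing that baseline. Plain YTF leaves this organism short of iron, and supplementation can roughly halve batch time while giving about two-thirds more biomass. Iron-starved cells still finish their sugar reproducibly, so commissioning could look entirely normal.

First, convert your logs to CO₂ production rates using gas flow and liquid volume, and overlay residual fructose. Carbon exhaustion gives an exponential climb followed by an abrupt fall. A long level stretch while fructose remains calls for a nutrient test before you blame acidity. A fructose-free run with washed inoculum will identify any early peak from the complex ingredients.

Next, compare supplemented and plain medium with matched inocula, stirring and sparging. Take your baseline once the rate keeps climbing until fructose runs out. If the plateau persists, try more iron and other nutrients individually, then pH control and product inhibition tests.

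The dose rests on limited flask work, so this comparison also checks it for your reactor and ingredient lots.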